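A gene editor would naturally assume that guide RNAs performing poorly alone aren't worth pairing. Yet guides that fail with double-strand-cutting Cas9 can succeed in pairs with its single-strand-cutting version, possibly because the first test requires an additional cutting domain.

Similarly, a food analyst may trust an unchanged dye in LAMP, a DNA amplification test. But the dye responds to acidity, and weak reactions can copy their target without shifting it. Each screen asks more than its user needs.

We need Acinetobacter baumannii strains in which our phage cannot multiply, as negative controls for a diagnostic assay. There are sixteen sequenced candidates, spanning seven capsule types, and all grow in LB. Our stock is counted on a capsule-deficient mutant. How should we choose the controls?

Choosing by absence of a signal invites the same mistake.

| Case | Activity | Further demand |
|---|---|---|
| Guides | Paired nicking | Cutting both strands alone |
| LAMP | Amplification | Sufficient acid |
| Phage | Replication | Plaques or slowed growth |

The resemblance is logical only. For unexplained reasons, A. baumannii strains showing no plaques, with or without clearing, can amplify phage in broth. A supposed negative control could therefore be a host.

Exclude strains that plaque, then grow the rest in triplicate with 10^4 PFU/ml phage for three days, transferring 1:100 daily. Include phage-only, bacteria-only and known-host cultures. Titre filtrates on the mutant, however normal growth looks. Choose strains in which the phage disappears while it thrives on the known host.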